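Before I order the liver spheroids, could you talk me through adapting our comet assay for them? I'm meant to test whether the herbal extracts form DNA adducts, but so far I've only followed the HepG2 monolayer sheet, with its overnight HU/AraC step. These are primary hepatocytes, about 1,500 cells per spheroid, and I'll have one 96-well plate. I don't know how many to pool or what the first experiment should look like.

Start by pooling four spheroids per sample. That is 6,000 cells, enough for two small gels even if you lose half. I wouldn't carry over the overnight HU/AraC step untested, because primary hepatocytes barely divide and the block itself may raise background enough to hide your extracts.

Make the first experiment a pilot. Use eight spheroids to practise dissociation: wash, digest in TrypLE or Accutase at 37°C for 10 to 20 minutes with gentle pipetting, then quench in cold medium containing serum. Use low-binding plastics and aim for over 80% viability.

Next, compare vehicle with 20 µM benzo[a]pyrene for 24 hours, each with no inhibitors, the final four hours, or overnight, at your sheet's concentrations. One pool each takes 24 spheroids. Choose the clearest separation with controls below roughly 15% tail DNA. If both blocks raise background, reduce the concentrations.

The remaining 64 give you 16 pools, enough for vehicle, the positive control and two extracts at one dose, with and without inhibitors, in duplicate. That is only a preliminary screen, so find doses in HepG2 first and budget another plate for confirmation and ATP toxicity measurements.

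Extra breaks with inhibitors, beyond their matched control, suggest excision repair of damage. Proving adducts takes mass spectrometry or postlabelling.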